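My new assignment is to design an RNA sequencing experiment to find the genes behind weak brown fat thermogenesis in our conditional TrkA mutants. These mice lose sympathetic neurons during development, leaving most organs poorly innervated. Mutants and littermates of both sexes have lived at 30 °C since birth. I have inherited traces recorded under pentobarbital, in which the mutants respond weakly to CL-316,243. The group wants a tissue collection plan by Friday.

Sequencing brown fat to explain this phenotype only makes sense if the defect lies in brown fat, and these traces cannot establish that. CL bypasses the missing nerves to the adipocytes, but the heart and lungs must still deliver extra oxygen. Pentobarbital depresses both, and mice with such widespread nerve loss probably cannot compensate. Healthy fat could therefore look badly impaired, even with matched doses and saline controls. That explanation has not been tested directly and the evidence is narrow, so I need to check our own line.

My first priority is to repeat the challenge without anesthesia.

1. I will weigh each mouse and record it alone in a metabolic cage at 33 °C for about 90 minutes.
2. I will inject saline to see what handling alone does, then wait a settling interval fixed for everyone from pilot traces.
3. I will give 1 mg/kg CL subcutaneously and record for three hours.
4. I will calculate induced energy expenditure (EE) as the mean over about 40–180 minutes minus settled baseline, confirming that neither injection spike is included.
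5. I will fit `induced EE ~ genotype * sex + body mass`, compare genotypes separately in each sex, and see whether activity explains any gap.

Next I will take the circulation out of the question. I will digest fresh brown fat with collagenase and read steady oxygen consumption at baseline and after successive additions of 1.25 µM CL, 1 µM oligomycin, and 10 µM FCCP. Genotypes will run side by side, then again with chambers swapped. I will report basal and basal-normalized rates. Because normalized rates only describe responsiveness, I also need depot mass, UCP1, and respiratory chain proteins.

Friday's plan will make sequencing conditional on finding a tissue defect. If the tissue is normal, even a deficit that persists awake would send me looking elsewhere in the animal.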